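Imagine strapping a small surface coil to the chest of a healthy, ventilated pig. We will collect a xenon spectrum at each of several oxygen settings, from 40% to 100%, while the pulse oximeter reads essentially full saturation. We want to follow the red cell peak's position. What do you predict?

That peak comes from inhaled xenon entering capillary red cells, where its frequency depends on oxygenation. Human blood suggests a rise, and the oximeter suggests a plateau. Yet in whole pig lungs, it falls about 2 ppm.

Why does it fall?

We don't know. Hemoglobin differences might explain the direction, and oxygen pressure itself might matter beyond saturation, but evidence is limited.

Our coil samples only one region, so return to 40% and check that the peak recovers with arterial oxygen pressure. If so, calibrate against that pressure in pigs. For other comparisons, hold inspired oxygen fixed.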